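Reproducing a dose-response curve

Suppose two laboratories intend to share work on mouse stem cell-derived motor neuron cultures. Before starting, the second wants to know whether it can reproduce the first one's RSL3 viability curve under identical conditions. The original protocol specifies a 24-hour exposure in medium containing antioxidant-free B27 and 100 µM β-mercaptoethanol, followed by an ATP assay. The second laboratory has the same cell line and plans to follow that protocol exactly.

The right medium depends on the claim being tested. When the claim is that neurons are intrinsically resistant to ferroptosis, β-mercaptoethanol (BME) gets in the way, because it protects cultures of this type from RSL3 even without the antioxidants in B27. An investigator asking that question leaves it out during exposure and, as the effect is not uniform across laboratories, checks the cells in both media.

Here the question is whether one protocol gives the same curve in two places. The medium is part of that protocol, and any protection it gives belongs to the result being reproduced. Removing BME would introduce a difference between the sites and make any disagreement harder to interpret.

The plan is therefore sound. Match the BME concentration, plating density, culture age and exposure time to the original. Subtract the cell-free background from every reading, and divide each treated value by the corrected vehicle mean. Keep BME in throughout, and compare the two curves as measurements of viability in the specified medium.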